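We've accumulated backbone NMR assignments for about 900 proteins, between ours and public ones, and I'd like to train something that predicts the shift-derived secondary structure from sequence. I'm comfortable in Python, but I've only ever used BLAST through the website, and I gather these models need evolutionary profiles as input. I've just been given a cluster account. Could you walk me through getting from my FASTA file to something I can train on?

I'd run PSI-BLAST locally against UniRef90 to get profiles for each protein. Check whether your cluster already provides BLAST+ and the database. Otherwise, install BLAST+ through Bioconda, download the UniRef90 FASTA to scratch, allowing a few hundred gigabytes, and run:

`makeblastdb -in uniref90.fasta -dbtype prot -out uniref90`

Split your FASTA into individual files, remove tags, and submit a job array running:

`psiblast -query ID.fasta -db uniref90 -num_iterations 2 -evalue 0.001 -inclusion_ethresh 0.001 -max_target_seqs 5000 -num_threads 4 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm ID.pssm -out ID.log`

I stop at two rounds because later ones add distant relatives whose local structure can differ. Time five proteins first to set your memory and runtime requests, and confirm both profiles are written. If a search converges early, reuse its first.

For each residue, take the first 20 scores from each profile, unscaled, and append a one-hot encoding, giving a length by 60 array. Use BLOSUM62 rows for proteins without hits. Generate labels consistently, for example with TALOS-N after checking shift referencing, and mask residues without shifts. Match labels by sequence alignment, since numbering often differs.

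Cluster with MMseqs2 at 30% identity and keep clusters together during five-fold cross-validation, so homologues don't inflate your score. A small 1D convolutional network is enough. These profile settings don't always win, so check a third round and sigmoid scaling too.

You can also skip profiles by using ESM-2 or ProtT5 embeddings, which take minutes on a GPU and often work better. With only 900 proteins, they're well worth trying on the same folds.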